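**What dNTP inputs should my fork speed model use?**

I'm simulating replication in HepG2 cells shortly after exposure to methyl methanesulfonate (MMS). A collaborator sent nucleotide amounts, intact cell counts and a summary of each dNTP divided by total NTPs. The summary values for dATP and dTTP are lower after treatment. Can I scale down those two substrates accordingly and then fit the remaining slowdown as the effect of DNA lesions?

Check total NTPs per intact cell first. MMS can raise major NTPs two- to threefold, so ratios can halve without depletion, and your model would blame a nonexistent shortage. Keep the ratios only if that total is stable. Otherwise, scale each input by treated over control dNTP per intact cell. Avoid amounts per biomass, which dead cells lower.

With forks slowed and ribonucleotide reductase still working, some inputs may need raising, possibly dCTP and dGTP. Reports conflict on which pools grow, so verify each in your collaborator's data.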